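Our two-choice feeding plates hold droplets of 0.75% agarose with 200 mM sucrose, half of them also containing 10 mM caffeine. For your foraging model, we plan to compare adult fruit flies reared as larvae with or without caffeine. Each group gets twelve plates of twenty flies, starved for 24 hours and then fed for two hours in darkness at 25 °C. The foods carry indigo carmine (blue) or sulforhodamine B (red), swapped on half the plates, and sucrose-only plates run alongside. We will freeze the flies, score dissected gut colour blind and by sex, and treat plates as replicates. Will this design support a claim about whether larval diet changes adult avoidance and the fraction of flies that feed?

Caffeine has to stay where it was put for the choice to mean anything. A small molecule in dilute agarose diffuses a few millimetres in two hours, which would blur the boundary between touching slabs. These foods are droplets, though, so there is no continuous gel to carry it across, and traces on feet would be tiny beside 10 mM. The droplets will also lose some water, but that concentrates sucrose equally in both foods and presents both rearing groups with the same choice.

Meanwhile, dye is moving through the flies. Could an early feeder clear its gut and be scored as having eaten nothing? A starved fly takes a large meal of 200 mM sucrose and stores much of it in the crop, which empties gradually. Some dye may be excreted within two hours, but complete clearance with food still available is unlikely. Freezing stops transit, and dissection reveals small meals that would be missed through the abdominal wall.

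Hunger changes too. Flies reared on caffeine might have different reserves, so 24 hours of starvation could leave them more willing to accept bitter food. The sucrose-only plates help here, since a general change in readiness to feed should appear there as well. An effect acting partly through hunger would also still be an effect of larval diet, and the proposed claim does not specify a taste mechanism.

Finally, flies attract one another to food, so an early choice could snowball within a plate. That would exaggerate the evidence if 240 flies were treated as independent, but with twelve plates as replicates it simply enters the variation between plates. Nor should it consistently favour one food through its colour, given the darkness and the dye swap.

I am fairly confident that this design will support a claim about whether larval diet changes both adult caffeine avoidance and the fraction of flies that feed. Go ahead as planned.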